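Gas at several hundred degrees dries the spray entering a mass spectrometer. Peptides can lose attached sugars there, probably during spraying and drying, and the remnants pass for genuine smaller forms. Any vigorous step can remove more than intended while leaving a plausible molecule behind.

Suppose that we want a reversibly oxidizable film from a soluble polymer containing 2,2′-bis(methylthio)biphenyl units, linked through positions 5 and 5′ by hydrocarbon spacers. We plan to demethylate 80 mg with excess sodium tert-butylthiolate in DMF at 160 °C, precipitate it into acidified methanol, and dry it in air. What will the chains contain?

The hot thiolate corresponds to the drying gas, and sulfur is the piece at risk. A small biaryl of this type can lose one sulfur under these conditions, becoming predominantly dibenzothiophene. For a polymer this is only a suspicion, but closed units would be mistaken for disulfides, overstating the film's redox capacity. Because chains vary in length, a single accurate mass won't settle it.

1. Count sulfur by elemental analysis before assigning oxidation state. Complete closure would leave one atom per biphenyl unit instead of two.
2. Look for new, strongly deshielded bay protons around δ 8.2–8.7 as an early sign.
3. Put a one-unit model compound through the whole procedure and measure its mass with soft ionization. Losing 62.019 indicates dibenzothiophene, whereas 28.031 indicates dithiol and 30.047 disulfide.
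4. If sulfur is lost, try less heat or less time, and repeat the count.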